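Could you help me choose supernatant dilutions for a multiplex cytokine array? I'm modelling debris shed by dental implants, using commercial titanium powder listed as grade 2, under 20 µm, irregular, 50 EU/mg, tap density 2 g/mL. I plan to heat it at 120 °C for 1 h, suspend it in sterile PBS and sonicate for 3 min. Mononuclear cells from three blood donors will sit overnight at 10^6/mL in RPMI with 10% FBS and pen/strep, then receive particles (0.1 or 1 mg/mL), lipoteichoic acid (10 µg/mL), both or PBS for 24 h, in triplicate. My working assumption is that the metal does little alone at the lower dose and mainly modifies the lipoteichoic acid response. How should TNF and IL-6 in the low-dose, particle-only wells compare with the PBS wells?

The figure that matters is 50 EU/mg. At 0.1 mg/mL, the powder brings in 5 EU/mL of endotoxin, roughly 0.5 ng/mL of LPS, and the high dose brings ten times that. Monocytes in serum respond to tens of pg/mL. An hour at 120 °C won't reliably destroy endotoxin, and sonication doesn't remove it. Even if only a tenth stayed active, the low dose would still stimulate. It would also confound any apparent interaction with lipoteichoic acid.

I would depyrogenate the powder, for example with alternating nitric acid and alkaline ethanol washes, then test the particles themselves with a spike-recovery control. Add a matched LPS control and particle wells with a TLR4 inhibitor. For dilutions, pilot 1:2, 1:20 and 1:200, running PBS and cleaned-particle supernatants neat as well.

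With your current preparation, expect TNF and IL-6 well above the PBS wells, roughly hundreds of pg/mL or more for TNF and ng/mL levels for IL-6, a rise you could not attribute to titanium.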